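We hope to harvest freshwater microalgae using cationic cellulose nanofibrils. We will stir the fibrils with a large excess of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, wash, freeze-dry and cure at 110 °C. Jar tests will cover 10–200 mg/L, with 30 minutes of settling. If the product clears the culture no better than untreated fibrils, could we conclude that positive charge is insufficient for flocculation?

That inference assumes the modification survives a cleanup performed before it has been set. Where attachment is slow, cleanup can return a treated material to its starting state, however generous the dose.

Your silane meets the wash water before the oven, and after reaction at pH 4 almost all of it is lost. Sluggish condensation is probably responsible. Both sets of jars would therefore contain much the same negatively charged cellulose, and you could abandon a charge-based method without having tested it.

Prepare the fibrils at pH 8 instead. Use about 60 mmol silane per gram of dry cellulose, hydrolyse it for two hours at that pH, and react for 24 hours at room temperature in roughly 2:1 water/methanol. This gives cationic fibrils that withstand washing. It also gives some particles around 10 µm, and dried fibrils redisperse poorly, so inspect the suspension you will actually dose. Interpret a negative jar test only once that suspension is reasonably dispersed and an ethanol-washed sample reads positive in zeta potential, with untreated fibrils reading negative.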